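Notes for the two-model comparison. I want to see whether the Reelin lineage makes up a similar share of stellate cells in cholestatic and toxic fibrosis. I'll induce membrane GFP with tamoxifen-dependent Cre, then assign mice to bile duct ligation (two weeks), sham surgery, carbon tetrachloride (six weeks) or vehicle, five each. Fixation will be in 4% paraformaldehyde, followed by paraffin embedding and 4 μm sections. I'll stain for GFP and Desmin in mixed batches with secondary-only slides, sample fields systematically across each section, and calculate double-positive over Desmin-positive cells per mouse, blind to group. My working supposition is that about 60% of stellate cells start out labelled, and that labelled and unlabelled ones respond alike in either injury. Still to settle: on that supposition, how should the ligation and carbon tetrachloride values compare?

The ligation and carbon tetrachloride values should be about the same, both near 60%, and should match the sham and vehicle groups within mouse-to-mouse scatter.

The GFP label is permanent and passes to daughter cells. If labelled and unlabelled cells divide, migrate and die alike, both pools scale by the same factor. A fivefold expansion, for example, turns 60 labelled cells in 100 into 300 in 500. The models can therefore differ in duration, total stellate cell number and scar location without differing in this fraction.

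Could Desmin distort the denominator? Any stellate cells it misses would be lost equally from both pools, on this supposition, leaving the ratio intact. Other Desmin-positive cells, such as vascular smooth muscle or some portal myofibroblasts after ligation, would have to be numerous to matter. Even if they were unlabelled and made up a tenth of the count, 60% would only fall to 54%, a shift hard to resolve with five mice. Desmin stays as the denominator, and the prediction is roughly 60% in all four groups.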